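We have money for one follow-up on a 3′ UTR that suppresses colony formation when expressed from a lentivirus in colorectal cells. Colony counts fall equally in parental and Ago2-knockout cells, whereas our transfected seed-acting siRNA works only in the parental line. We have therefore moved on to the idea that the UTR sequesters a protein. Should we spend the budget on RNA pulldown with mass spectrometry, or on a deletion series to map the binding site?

Counts like yours can arise in two ways. The UTR may act outside RNAi, or its fragments may repress targets through the remaining Argonautes. Your siRNA cannot separate these, because Ago2 knockout can disable a transfected duplex yet leave expressed shRNAs active. Both proposed purchases assume that you have settled this.

First, repeat the colony assay with two established seed-acting shRNAs and a scrambled control in comparable lentiviruses. Select and plate them on the UTR's schedule, and verify expression. Within each genotype, divide shRNA counts by scrambled counts, and UTR counts by empty-vector counts. Reports of the delivery mismatch are inconsistent, so you need this check in your own line.

If the knockout restores the shRNA colonies while the UTR still suppresses growth, RNAi becomes less likely and I would fund the mass spectrometry. If the shRNAs still suppress growth, the mechanism is open. I would then fund a T6B peptide pulldown of all four Argonautes, sequence bound small RNAs from UTR and empty-vector cells, and test abundant UTR fragments as siRNAs.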